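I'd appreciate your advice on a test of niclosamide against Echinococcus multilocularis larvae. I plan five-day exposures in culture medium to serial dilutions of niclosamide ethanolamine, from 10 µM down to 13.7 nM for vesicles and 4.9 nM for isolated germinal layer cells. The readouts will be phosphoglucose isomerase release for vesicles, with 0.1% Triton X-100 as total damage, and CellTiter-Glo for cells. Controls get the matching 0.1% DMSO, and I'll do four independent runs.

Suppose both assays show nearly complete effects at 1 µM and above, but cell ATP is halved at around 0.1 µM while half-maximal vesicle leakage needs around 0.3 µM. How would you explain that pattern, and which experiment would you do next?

The two assays report different stages of injury. Niclosamide is a protonophore, so it can deplete ATP in directly exposed cells before they rupture. Enzyme release requires loss of tissue integrity, and in vesicles the drug must also cross the laminated layer and tegument, with more material available to bind it. A threefold gap is unsurprising.

Could the ethanolamine be contributing? The salt supplies one molecule per niclosamide, so there is only 0.1 to 0.3 µM at your midpoints and 10 µM at most. Ethanolamine is a normal phospholipid precursor, added to culture media at roughly tens of micromolar, and harm generally takes millimolar amounts. It cannot reasonably explain these effects.

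I would read the pattern as potent niclosamide activity against both preparations, with energy depletion in isolated cells occurring at lower concentrations than structural breakdown of vesicles. Next, test the mechanism by measuring oxygen consumption in oligomycin-treated germinal layer cells, adding about 0.03 to 1 µM drug alongside FCCP and matched vehicle. A prompt rise in respiration would support mitochondrial uncoupling.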